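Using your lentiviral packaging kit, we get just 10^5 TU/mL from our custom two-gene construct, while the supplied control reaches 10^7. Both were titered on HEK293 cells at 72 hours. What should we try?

The control shows that the kit and cells are working, so focus on the transfer construct. Some drop is normal with two genes, but a hundredfold usually points to its design or how it is being detected. We would check these in order:

1. The insert may be too long. Titer falls as the genome grows, especially beyond about 8 to 9 kb from LTR to LTR. Use a compact promoter such as EFS, and replace a second promoter or IRES with a 2A peptide.

2. The layout may interfere with the genomic RNA. Remove any internal polyA signal in the forward direction, since it truncates the genome. A reversed cassette can generate double-stranded RNA, so turn it forward or try cotransfecting Nodamura virus B2.

3. The assay may be undercounting. A marker behind an IRES or a weak, inducible or tissue-specific promoter can be barely detectable in HEK293 cells. Measure integrated copies by qPCR, after passaging to dilute leftover plasmid.

4. The plasmid may be damaged or impure. Check for recombination by digest or whole-plasmid sequencing, then make an endotoxin-free prep from a stable strain grown at 30°C.

5. One gene may harm the producers. If they look worse than those making the control, use an inducible promoter.

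Start with the map and sequence, then package both vectors side by side and compare p24, integrated copies and marker expression. Similar copy numbers with few positive cells indicate a detection problem. Normal p24 with few copies suggests size or layout, as empty particles also contain p24. Low p24 points to toxicity, poor transfection or a double-stranded RNA response.

If the design can't change, pool the 48 and 72 hour harvests and concentrate 100-fold by PEG precipitation or ultracentrifugation, which should give several million TU/mL. For a very large insert, two vectors with different selection markers are often easier.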